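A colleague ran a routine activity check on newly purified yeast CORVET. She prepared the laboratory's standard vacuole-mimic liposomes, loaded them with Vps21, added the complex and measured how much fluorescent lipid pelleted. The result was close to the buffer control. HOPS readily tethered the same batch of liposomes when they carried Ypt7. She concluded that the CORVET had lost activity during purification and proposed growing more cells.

Tethering by yeast CORVET depends on membrane composition as well as on the Rab, and it takes about 10 mol% PI3P to be efficient. Standard vacuole recipes provide just 1–2 mol%, so her result is what one would expect even from sound protein. HOPS is much less selective about lipids, and its success shows only that the assay itself works.

Before repurifying, she should retest the same preparation on new liposomes. Long-chain PI3P should rise to 10 mol%, with dilinoleoyl PC falling to 37.6 mol%. The whole background must stay, namely dilinoleoyl PE (18%), PS (4.4%) and PA (2%), together with soy PI (18%), ergosterol (8%), diacylglycerol (1%) and fluorescent PE (1%). A quick PC/PE batch or a palmitoyl-oleoyl version would invite another false negative despite the added PI3P.

She should then compare the pelleted fraction with controls that omit CORVET or Vps21. The exact threshold is poorly defined, so a PI3P series reaching at least 10 mol% would be worthwhile. The protein becomes the main suspect only if tethering stays weak after the lipids and Rab loading have been checked.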